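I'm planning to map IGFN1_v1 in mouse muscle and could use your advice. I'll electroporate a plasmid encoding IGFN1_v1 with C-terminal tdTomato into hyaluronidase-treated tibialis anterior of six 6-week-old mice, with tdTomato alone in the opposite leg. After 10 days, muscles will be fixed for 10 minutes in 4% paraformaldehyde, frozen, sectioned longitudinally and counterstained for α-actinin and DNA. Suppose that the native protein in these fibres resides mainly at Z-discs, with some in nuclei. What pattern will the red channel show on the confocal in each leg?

The straightforward expectation is that the fusion will follow the native protein. In transfected fibres, you should see sharp red transverse stripes that coincide with α-actinin and repeat roughly every 2 to 2.5 µm, depending on how stretched the muscle was at fixation. Some myonuclei should also be red. In the opposite leg, tdTomato alone should fill the fibres diffusely. Both legs will be mosaics of bright, dim and unlabelled fibres, because electroporation delivers plasmid unevenly.

The thing that could undo this is the tag, since tdTomato adds about 54 kDa. To change the pattern, it would have to cover a targeting site, disrupt folding or make the protein aggregate. However, IGFN1_v1 is itself a much larger protein, built largely from independently folding immunoglobulin and fibronectin-like domains, and such proteins usually tolerate an addition at one end. The two halves of tdTomato pair with each other, so it has little tendency to cluster its partner. Size is also unlikely to bar access. Z-discs incorporate other large proteins, including fluorescently tagged α-actinin, and IGFN1_v1 is already too large to diffuse freely into nuclei, so it must use active transport, which readily accommodates the extra mass. Nothing you describe suggests that targeting needs a free C-terminus, and ten days gives ample time for incorporation.

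When comparing legs, bear in mind that free tdTomato can enter nuclei to some degree and can show faint banding as it fills the spaces within the myofibrillar lattice. Line profiles against α-actinin and DNA will distinguish that from true enrichment.

I therefore expect the straightforward prediction to hold. The fusion leg should show mainly Z-disc striations with some nuclear signal, and the control leg should show broadly diffuse red fluorescence without sharp Z-disc enrichment.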